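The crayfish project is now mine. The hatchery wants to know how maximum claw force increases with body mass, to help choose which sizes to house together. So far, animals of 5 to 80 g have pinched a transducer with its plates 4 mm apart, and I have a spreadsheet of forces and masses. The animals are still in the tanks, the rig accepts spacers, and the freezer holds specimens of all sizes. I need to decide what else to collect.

Small claws open further on those plates, but I can't conclude that they are handicapped. Their best angle might be wider as well. If the large claws are further from their optimum, one shared curve would move my exponent the wrong way. Finding the optimum at each size is therefore my priority.

1. I'll record new pinches at several spacings within every size class, so angle and mass are separable. Two camera views will locate the hinge axis, contact point and opening angle θ.

2. I'll divide each force by the cosine between pinch direction and sensor axis, then multiply by contact out-lever over tip out-lever, both perpendicular to the hinge. Any variation in sensor leverage needs correcting too.

3. I'll dissect claws across sizes and model F(θ) = σ exp[−β(1 − L(θ)/Lopt)²] × (V/Lopt) × cos φ(θ) × Li(θ)/Lo. V is closer muscle volume, Lopt optimal fibre length and Lo the out-lever. Rotating the movable finger geometrically gives fibre length L, pennation φ and effective in-lever Li. Peak stress σ and shape β should come from crayfish or a close relative.

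4. For each class, I'll fit the angle where L equals Lopt by nonlinear least squares, aiming for at least eight animals within about 25% of the dissected specimen's mass. Regressing those angles on mass will show whether one optimum is defensible.

5. I'll divide each size's curve by its maximum to get f, divide the standardised forces by f, and refit on log axes.

Afterwards, residuals should be unrelated to angle, scatter should shrink, and any trend in optimum should survive dropping sparse classes. Matching my own fitted model won't count as independent validation. The idea rests on a single ant species, and I'm assuming maximal activation, negligible passive force, and constant σ and β across sizes. If individuals will pinch at enough gapes to reveal their own peaks, I can use those and skip the angle correction.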